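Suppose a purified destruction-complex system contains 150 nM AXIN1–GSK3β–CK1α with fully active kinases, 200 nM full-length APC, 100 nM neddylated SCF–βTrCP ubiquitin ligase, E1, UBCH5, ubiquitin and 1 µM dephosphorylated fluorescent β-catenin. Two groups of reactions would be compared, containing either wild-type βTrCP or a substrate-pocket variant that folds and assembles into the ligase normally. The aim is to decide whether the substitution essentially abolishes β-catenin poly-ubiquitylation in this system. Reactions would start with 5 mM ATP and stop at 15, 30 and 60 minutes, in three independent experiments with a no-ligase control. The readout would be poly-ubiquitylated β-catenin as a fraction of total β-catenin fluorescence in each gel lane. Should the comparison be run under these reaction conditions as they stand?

Let's see what this mixture has to do that an ordinary ligase assay doesn't. The β-catenin starts dephosphorylated, so the kinases must build the degron before βTrCP can recognise it. They're fully active, both scaffolds are present, and 1 µM substrate over 150 nM complex is only about seven turnovers. That seems a modest demand for an hour, and it's the same in both groups.

But those kinases will also phosphorylate APC and AXIN1, and E1 draws on the same ATP. Could we run out? A generous hundred sites per APC costs 20 µM, fifty per AXIN1 costs about 8 µM, and the degron costs 4 µM. Even fifty ubiquitins on every β-catenin adds just 50 µM. That's under 0.1 mM out of 5 mM, so ten times as much consumption through side reactions would still leave plenty.

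Could the scaffolds hold the ligase near β-catenin and let a damaged pocket get by? Possibly, but you're asking whether the substitution abolishes ubiquitylation in this system, so that residual activity would be part of the answer. And since the variant folds and assembles normally, a loss wouldn't just mean that the ligase had fallen apart. UBCH5 can be promiscuous, though the no-ligase control shows what it does unaided.

Now, wild type might have plateaued by 15 minutes, which would flatter a slow variant. That would matter for a precise rate ratio. Here, though, a variant that stays near background through 60 minutes while wild type finishes early is all the more convincing, and a partly active one should reveal itself by accumulating product.

As for the gel, the label is on β-catenin, so chains on the ligase or scaffolds won't be counted. Phosphorylation gives a small shift compared with a ubiquitin chain, and dividing by total lane fluorescence takes care of loading.

I don't see anything left that would change the interpretation. Yes, run the comparison under these conditions as they stand.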